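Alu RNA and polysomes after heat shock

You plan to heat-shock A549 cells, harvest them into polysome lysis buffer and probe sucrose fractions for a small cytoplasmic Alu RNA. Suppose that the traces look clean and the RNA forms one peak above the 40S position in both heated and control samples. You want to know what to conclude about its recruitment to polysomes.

A small RNA can run light in native gradients despite associating with ribosomes in cells. Repeat both conditions after fixing with 0, 0.5, 1 and 2% formaldehyde, since customary mild doses may retain little. Measure lysis yield and the proportion at or beyond 40S, including an unrelated, equally abundant cytoplasmic small RNA. If Alu alone shifts, use the least fixative giving near-maximal retention and efficient lysis, accepting broadened peaks. Matching shifts suggest bystanders, so use less. Without a shift, claim no recruitment. Verify any positive by an unfixed tagged-RNA pulldown against a tag-only control.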